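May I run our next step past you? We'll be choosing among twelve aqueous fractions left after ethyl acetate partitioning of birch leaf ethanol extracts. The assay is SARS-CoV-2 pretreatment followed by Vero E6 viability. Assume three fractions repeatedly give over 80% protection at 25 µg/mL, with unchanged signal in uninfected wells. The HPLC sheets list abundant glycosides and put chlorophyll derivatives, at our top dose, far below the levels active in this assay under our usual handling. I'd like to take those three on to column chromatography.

Go ahead with those three. Protection becomes a doubtful guide when a leaf sample contains enough pheophorbide A, a breakdown product of chlorophyll, to produce the effect by itself. That can happen with crude ethanol extracts and with fractions that concentrate the pigment. Its activity isn't consistent across laboratories, so it has to be judged against the local assay. Your sheets already do that, and show too little to matter even at the highest dose.

You can therefore use ordinary activity-guided fractionation. The protection repeats, and your uninfected wells show neither toxicity nor an artificially raised signal.

Set aside some of each parent fraction as a reference. Separate the remainder on a reversed-phase column with a water-to-methanol gradient, which suits polar material. Dry and weigh the cuts, then assay their dilutions beside the parent with your normal controls. Profile the active cuts and their neighbors by LC-MS to see which features follow the protection.

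Start with the most potent of the three, and carry its best cut into the next separation.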